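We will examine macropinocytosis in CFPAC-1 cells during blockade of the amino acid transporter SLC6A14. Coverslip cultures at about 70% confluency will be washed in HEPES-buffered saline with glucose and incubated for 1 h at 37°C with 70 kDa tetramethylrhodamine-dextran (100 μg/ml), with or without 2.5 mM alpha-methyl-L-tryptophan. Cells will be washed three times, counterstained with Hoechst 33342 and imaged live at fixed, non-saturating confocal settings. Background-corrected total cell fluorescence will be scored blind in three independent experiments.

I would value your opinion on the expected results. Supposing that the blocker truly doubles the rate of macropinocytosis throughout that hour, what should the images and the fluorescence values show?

Dextran is a fluid-phase marker, so the amount a cell accumulates reflects the volume of medium it engulfs. Over one hour, much of the internalized 70 kDa dextran remains in macropinosomes and the endolysosomal compartments they join. Tetramethylrhodamine stays fluorescent at acidic pH, and with fixed, non-saturating settings, the background-corrected signal should be approximately proportional to the dextran retained.

The main interpretive question is whether dextran could label the cells by another route, such as surface sticking or uptake in small vesicles. To change the reading, that route would have to supply a large share of the signal or be strongly stimulated by the blocker. Neither is likely here. Dextran of this size is preferentially taken up by macropinocytosis, cannot cross intact membranes and is largely removed from the surface by three washes. An hour with this amino acid analogue in glucose-containing saline is also unlikely to make the cells leaky. Any small residual contribution should be shared by both groups and would slightly shrink the ratio. For illustration, if 10–20% of the control signal came from unchanged routes, a true doubling would read as 1.8- to 1.9-fold.

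Both groups should therefore show discrete red cytoplasmic puncta around Hoechst-stained nuclei, with some collecting near the nucleus as the vesicles mature. Controls should already have visible uptake, since CFPAC-1 is a KRAS-mutant line and the buffer lacks amino acids. Individual cells will vary considerably, so the comparison should rest on the means of the three independent experiments.

Cells given alpha-methyl-L-tryptophan should contain visibly more numerous or brighter dextran puncta, and their mean corrected total cell fluorescence should be roughly twice that of the controls, perhaps slightly less.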